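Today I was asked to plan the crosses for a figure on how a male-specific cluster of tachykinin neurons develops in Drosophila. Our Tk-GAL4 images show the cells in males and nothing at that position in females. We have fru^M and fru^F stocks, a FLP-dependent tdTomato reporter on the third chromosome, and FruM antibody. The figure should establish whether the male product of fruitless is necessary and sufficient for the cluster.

The tempting first move is to cross fru^M to the reporter and call the carrier daughters transformed. But fru^M/+ females specify this cluster only partly, so I would understate what FruM does. Over the fru^4-40 deficiency, the same allele gives male cell numbers and gross morphology. Both genotypes have one FruM-producing copy, and the difference is unexplained. Choosing the second allele is therefore my most important decision.

1. I will obtain fru^4-40 and build it into the reporter stock first. Our reporter shares the third chromosome with fru, so I need a recombinant. Crossing that stock to fru^M will give the females for the sufficiency test.

2. I will collect +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves, plus females without fru^M. Males that are fru^F/fru^4-40 will test necessity. Any fru^M/+ females will remain separate, and a pilot will tell me how far short they fall.

3. I will supply the recombinase with Otd-nls:FLPo. The fru^FLP knock-in is hypomorphic and cannot stand in for either a wild-type allele or a null. Projections and FruM staining will identify the cells.

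4. I will count cells per hemibrain, expecting around five or six in control males, and compare complete genotypes by ANOVA and Tukey's test. I will log dim cells too, since a neuron can lose its label and still exist. As a check, I will trace the neurons, register them to a standard brain and compare the volumes of their main projections.

5. I will consider doublesex only after seeing the females that carry fru^M over the deficiency. If their counts recover, the allele combination explains the heterozygotes. If they stay low, a doublesex contribution becomes more plausible.

My conclusion will cover this cluster's anatomy alone. The heterozygote shortfall needs testing in other cell types, doublesex-dependent P1 neurons will not be masculinized even over the deficiency, and male anatomy does not ensure male behavior.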